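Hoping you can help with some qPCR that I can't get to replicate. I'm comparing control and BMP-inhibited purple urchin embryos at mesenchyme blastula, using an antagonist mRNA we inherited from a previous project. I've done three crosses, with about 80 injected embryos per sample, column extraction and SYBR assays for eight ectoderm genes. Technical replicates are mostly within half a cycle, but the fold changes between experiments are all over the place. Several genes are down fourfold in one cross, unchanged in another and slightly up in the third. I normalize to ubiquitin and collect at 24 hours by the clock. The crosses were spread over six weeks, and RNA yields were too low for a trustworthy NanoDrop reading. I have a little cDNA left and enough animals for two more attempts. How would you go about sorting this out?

My best bet is that the inhibition varies between crosses, through degraded mRNA or uneven dosing. Staging comes next, then low input and a single reference gene. Your technical replicates suggest the PCR itself is mostly fine.

Before using more animals, I'd check these in order:

- Test the mRNA. If the effect faded in date order, suspect degradation. Sequence the template and run the RNA on a denaturing gel, then make a fresh capped batch and store single-use aliquots at -80°C.
- Compare the three controls using your existing data. If their normalized values differ by a cycle or two, suspect staging or normalization. If only the injected samples vary, suspect delivery or injection-induced delay.
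- Spend the remaining cDNA on tbx2/3, a direct BMP target, and two more references, such as Z12 and EF1a. If tbx2/3 falls only in the responsive cross, inhibition varied. If renormalizing brings the crosses together, ubiquitin was the problem. Treat Cq values above about 32 cautiously.

Use the first attempt to try three doses in twofold steps, with fluorescent dextran, alongside uninjected and GFP mRNA siblings. Culture at a steady 15°C, keep only evenly fluorescent embryos, and collect each group when primary mesenchyme ingression is complete. Grow about 20 from each group to 72 hours to confirm radialization. If you can, also stain a few blastulae for phospho-Smad1/5/8, since loss of the aboral signal is your most direct check.

Eighty embryos should be enough, and poor NanoDrop readings are normal at that scale. Use equal numbers, a low-elution column with DNase treatment, and a no-RT control. Freeze the lysates and process them once the siblings show the phenotype.

For the last attempt, use the lowest dose that reliably radializes, ideally on eggs from two or three females, and calculate fold changes within each cross. If your antagonist is Smad6, check that this dose preserves the Nodal target chordin, since high doses may also block Nodal, which radializes embryos too. If fresh mRNA still fails, switch to a validated BMP2/4 morpholino or titrated DMH1, which avoids injection altogether.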